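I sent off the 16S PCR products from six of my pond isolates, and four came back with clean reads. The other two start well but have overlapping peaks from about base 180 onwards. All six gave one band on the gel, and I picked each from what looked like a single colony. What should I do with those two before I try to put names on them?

Restreak both and have the existing products sequenced with the reverse primer. A clean start followed by sudden double peaks most often means that one organism carries 16S copies differing by a small insertion or deletion, which puts the reads out of step. The reverse read should then stay clean until it reaches the same spot, though a full-length product will need an internal primer such as 518R to get there.

A mixed culture is also possible and would still give one band. Streak twice from well-separated colonies, check a Gram stain and repeat the PCR on two or three colonies each.

If the overlap disappears, it was probably a mixture. If it persists at the same base, use the clean reverse sequence, usually enough for a genus, or clone the product and sequence several clones.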